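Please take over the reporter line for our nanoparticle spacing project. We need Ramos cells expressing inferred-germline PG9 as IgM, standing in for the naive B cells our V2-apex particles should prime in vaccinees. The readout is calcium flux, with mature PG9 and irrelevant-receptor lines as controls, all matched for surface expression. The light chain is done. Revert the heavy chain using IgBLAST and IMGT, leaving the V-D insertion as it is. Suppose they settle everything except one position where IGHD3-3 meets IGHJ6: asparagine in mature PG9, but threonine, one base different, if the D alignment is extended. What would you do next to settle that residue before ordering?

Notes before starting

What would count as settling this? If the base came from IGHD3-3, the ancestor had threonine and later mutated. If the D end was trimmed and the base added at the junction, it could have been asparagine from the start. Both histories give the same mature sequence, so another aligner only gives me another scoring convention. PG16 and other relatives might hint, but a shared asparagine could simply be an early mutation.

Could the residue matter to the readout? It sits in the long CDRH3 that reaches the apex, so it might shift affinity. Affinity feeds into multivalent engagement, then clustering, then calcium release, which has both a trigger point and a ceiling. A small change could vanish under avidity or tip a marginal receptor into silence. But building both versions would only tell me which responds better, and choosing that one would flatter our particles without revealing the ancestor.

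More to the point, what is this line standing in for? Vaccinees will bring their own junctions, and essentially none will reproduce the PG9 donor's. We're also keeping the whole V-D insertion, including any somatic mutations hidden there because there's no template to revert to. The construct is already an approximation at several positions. At this one, though, I can ask a question that has an answer: when people join IGHD3-3 to IGHJ6 with this spacing, which residue do they most often put here? The templated sequence on either side gives me something to search for. And since each rearrangement trims both ends and adds its own bases, nothing confines the answer to asparagine or threonine. The J segment could supply one of its tyrosines, for instance. Picking from PG9's alignment alone risks tuning our particles on a receptor with an uncommon junction and a different activation threshold.

My next step is to take existing deep heavy-chain repertoires from several unexposed people and search their long CDRH3s with a pattern running from the D motif to the J-encoded end, with a wildcard at the disputed position and the V-D side left free. I'll count every amino acid found there, once per clonotype per donor, and make sure no single person decides the result. Then I'll order the most frequent residue, whether or not it is one of my two candidates and even if I expect less flux from it.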